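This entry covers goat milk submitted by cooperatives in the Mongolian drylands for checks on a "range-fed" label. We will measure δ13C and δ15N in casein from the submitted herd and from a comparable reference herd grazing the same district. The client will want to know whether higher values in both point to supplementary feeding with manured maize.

Wild forage can carry high δ13C and high δ15N together. In neighboring semi-arid northern China, annual C4 herbs average roughly 2‰ more in leaf δ15N than biennial and perennial C3 herbs, so an honest herd could look supplemented.

1. Sample the main forage plants side by side at several unmanured sites, because site baselines can swamp the gap. Laboratories report differing gaps, sometimes reversed, so we measure our own.
2. Calculate D, the C4-minus-C3 δ15N difference. Weight species by the dietary nitrogen they probably supply, because species differ widely.
3. Estimate each herd's C4 fraction, f, from δ13C. Convert it to a nitrogen share, fN4 / (fN4 + (1 − f)N3), using the C4 and C3 nitrogen concentrations, since richer forage contributes more.
4. Subtract D × (submitted share − reference share) from the δ15N difference to remove what wild forage predicts. Keep signs and propagate all uncertainties.
5. If the residual is indistinguishable from zero, report that range forage can explain the values. If it is clearly positive, request feed records and inspect the pasture for dung enrichment.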